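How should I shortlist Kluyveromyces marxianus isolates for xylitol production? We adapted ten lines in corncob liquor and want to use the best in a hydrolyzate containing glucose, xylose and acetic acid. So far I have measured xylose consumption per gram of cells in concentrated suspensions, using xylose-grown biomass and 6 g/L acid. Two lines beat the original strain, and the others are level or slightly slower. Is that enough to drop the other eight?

Keep them until you have also assayed them after growth on glucose. Glucose represses xylose use in this yeast, so your process requires it to turn the pathway on in the presence of acid. Your assay began with the pathway running. A line that became better at turning it on could be among those eight.

Prepare parallel glucose and xylose cultures of every line and the original strain. Take cells at a comparable stage with sugar still present, rinse in sugar-free buffer, and start equally dense assays with and without acid. Compute q = xylose concentration drop / (time × mean biomass concentration), using a shared window from inoculation to a point before any assay runs out. Leave the initial delay in.

Make two rankings, and calculate glucose-grown q over xylose-grown q. A ratio near one means switching costs little. If the rankings differ, favor the glucose-grown leaders, then verify xylitol yield and productivity in hydrolyzate.

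This reasoning comes from limited evidence in Scheffersomyces stipitis. The paired assay will show whether it carries over to your species.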